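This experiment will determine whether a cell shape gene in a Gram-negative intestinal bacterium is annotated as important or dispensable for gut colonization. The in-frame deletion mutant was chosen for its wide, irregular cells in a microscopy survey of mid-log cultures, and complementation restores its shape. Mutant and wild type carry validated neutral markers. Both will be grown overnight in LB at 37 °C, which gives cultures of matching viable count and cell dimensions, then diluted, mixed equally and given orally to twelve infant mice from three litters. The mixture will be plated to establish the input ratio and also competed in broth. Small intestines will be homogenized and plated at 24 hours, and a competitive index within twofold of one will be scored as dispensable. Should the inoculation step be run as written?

The mutant was picked for being wide and irregular in mid-log phase, yet after overnight growth its dimensions match the wild type. Its defect therefore appears to depend on growth phase. That is reasonable for a shape gene, since rods build wall rapidly while elongating and become smaller as they enter stationary phase. It also means that the mice would receive mutant cells lacking the very feature that made the gene interesting.

Much else is sound. The in-frame deletion and complementation tie the shape to this gene, the markers are neutral, and plating the input corrects for unequal mixing. The broth competition will expose a general growth disadvantage. Twelve mice from three litters, each carrying both strains, should reveal a substantial defect despite variation among animals.

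Would the mutant simply become misshapen again inside the mouse? It probably would once growth resumed, so the assay could still detect a disadvantage during later multiplication. But the cells must first survive the stomach, meet bile, and reach the mucus before being swept onward. Much of that happens while an overnight culture would still be emerging from lag, and these are steps where a faulty envelope or awkward shape could matter greatly. Stationary cells are also generally more resistant to stress.

The mutant could thus pass the harshest selection in its normal form, then multiply well enough to finish with an index of, say, 0.7. I would annotate the gene as dispensable without having tested misshapen cells during establishment. More mice would only make that figure more precise, and broth presents none of those barriers. I cannot predict that a growing inoculum will give a different answer, but a negative result from the overnight one would be too weak for so general a label.

I would change the inoculation step. Both strains should be grown to mid-log phase, with the shape defect confirmed by microscopy in the suspension actually given. I would mix them using previously calibrated viable counts, because altered shape can make optical density misleading.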